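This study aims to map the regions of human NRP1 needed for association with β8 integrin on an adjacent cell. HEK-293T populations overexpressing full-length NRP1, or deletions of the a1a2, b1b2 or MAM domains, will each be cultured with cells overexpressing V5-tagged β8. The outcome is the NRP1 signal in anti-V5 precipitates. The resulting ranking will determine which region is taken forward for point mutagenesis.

A hasty analysis could find every lane blank, including full-length NRP1, and conclude that there is no intercellular interaction to map. However, β8 in this system recovers detectable NRP1 from neighbours only when the integrin cells also express Nrp1. Because support for this comes from unquantified blots of a single pair, we will establish the full-length signal before ranking deletions.

1. We will prepare two bait populations, one with β8 alone and one with β8 plus full-length rat Nrp1. The rat construct will stay constant, and only the neighbours' human construct will vary.

2. Populations will be transfected separately, trypsinized and mixed after 24 hours, and co-cultured for 48 hours.

3. The blotting antibody must detect human NRP1 and give no band in lysate containing only the rat version. It must also recognize every deletion, since a lost epitope would mimic lost binding. We will check that each deletion reaches the cell surface.

4. Each bait population will be cultured with empty-vector neighbours. A band here indicates detection of something other than the neighbours' construct, such as co-precipitated rat Nrp1.

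5. Bait and neighbour populations will also be lysed separately, combined and precipitated. A band here, with a clean empty-vector control, indicates association after lysis.

6. Each NRP1 signal will be divided by recovered β8, and each deletion compared with full-length NRP1 under the same bait condition.

If β8-only cells give a full-length band that their controls lack, mapping will use that simpler design. If neither co-culture gives a band, we will report no detectable trans complex and stop. We will also withhold a trans map if either control approaches the co-culture signal. If only the rat-Nrp1 condition is positive and both controls are clean, we will rank deletions there, describing them as requirements for an apparent trans complex dependent on bait-cell Nrp1, without excluding protein or plasmid transfer.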